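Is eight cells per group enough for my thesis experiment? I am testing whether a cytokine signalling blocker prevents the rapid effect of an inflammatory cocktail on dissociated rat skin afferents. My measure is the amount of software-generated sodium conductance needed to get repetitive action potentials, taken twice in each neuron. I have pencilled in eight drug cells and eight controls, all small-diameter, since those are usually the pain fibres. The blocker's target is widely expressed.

Cell size will matter more than a few extra recordings. Inflammation brings small and larger afferents to a similar threshold, but small ones are nearly there already. With eight of them per group, you would probably miss even total block. This does not mean that inflammation leaves them unaffected.

Switch to neurons over 30 µm that initially fire transiently. In skin afferents, expect roughly four times the absolute shift.

Start every test from −65 mV, with the same temperature and virtual kinetics. Apply two-second steps and increase conductance until you get more than three spikes at rheobase, which you must find again as the conductance or bath changes. Normalise to capacitance. Your outcome is baseline minus cocktail, compared between groups with adjustment for baseline. A cell that needs no conductance in cocktail counts as zero, so avoid log ratios.

For 80% power at the 5% level, use n = 16 × (SD/blocked shift)². Taking SD as 0.09 and the full shift as 0.16 nS/pF, eight per group detects about 80% block, while half block needs about 21. These planning values are tentative, so check them in your own vehicle cells.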